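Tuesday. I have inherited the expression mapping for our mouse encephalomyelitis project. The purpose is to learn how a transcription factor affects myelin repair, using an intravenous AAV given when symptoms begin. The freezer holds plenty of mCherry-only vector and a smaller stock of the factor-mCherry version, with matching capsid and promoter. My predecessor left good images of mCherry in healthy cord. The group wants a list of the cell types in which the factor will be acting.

I should spend some of the factor-mCherry stock on mapping in diseased mice, dosed exactly as in the main experiment. Using the plentiful vector is tempting, but it would only tell me where mCherry appears by itself. Inflammation changes the vessels that the virus must cross, and the factor could change them again, or alter expression in the cells it reaches. Even the leading cell type could differ. Support for this comes from stroke and a single cargo, so I cannot assume a direction or size here.

I still want mCherry-only mice, both healthy and diseased. Comparing those shows what disease does, and comparing the two diseased groups shows what cargo does.

I will sample about three and seven days after injection, plus the endpoint, to catch brief expression. I need stains for the factor, endothelium, neurons, astrocytes, microglia and oligodendroglia, with densities and percentages inside and outside lesions. Could the factor change cell identity? Possibly, so I need independent lineage tracing too. Before calling any population negative, I will check it for cargo RNA and vector genomes.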